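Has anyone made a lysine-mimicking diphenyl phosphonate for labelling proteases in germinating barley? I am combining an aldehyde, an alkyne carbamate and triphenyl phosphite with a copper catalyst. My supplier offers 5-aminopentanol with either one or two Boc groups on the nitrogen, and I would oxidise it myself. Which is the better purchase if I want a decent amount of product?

Buy neither. The mono-Boc aldehyde cyclises, and the di-Boc one condenses in 5% yield or less, possibly because the Lewis acid removes a Boc. Use 5-azidopentanal, which should give roughly 60–70% even alongside your alkyne. Precedent is limited, so try a small batch first.

With triphenyl phosphite, use catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, without reductants. Then unmask the amine with polymer-supported triphenylphosphine in wet THF for about three days.

Small azides can explode, so use a shield and never distil. Wash out inorganic azide before using dichloromethane, acid or copper.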